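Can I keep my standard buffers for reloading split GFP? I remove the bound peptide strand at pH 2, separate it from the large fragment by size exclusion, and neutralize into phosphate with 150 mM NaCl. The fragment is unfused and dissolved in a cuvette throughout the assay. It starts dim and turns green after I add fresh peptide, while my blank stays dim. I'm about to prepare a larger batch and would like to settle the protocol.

Yes, keep them. Reloading becomes a problem when this sensor is anchored in a positively charged material such as Ultrabithorax fibers. There, negative residues beside the emptied pocket seem to stick to the support, and it takes 1.0–1.25 M NaCl during stripping and refolding to keep the site available. Your fragment is free in solution, so it has no scaffold to stick to, and its response shows that peptide gets in. Strip, separate and neutralize the larger batch at your usual 150 mM, and include the peptide-free blank as before.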